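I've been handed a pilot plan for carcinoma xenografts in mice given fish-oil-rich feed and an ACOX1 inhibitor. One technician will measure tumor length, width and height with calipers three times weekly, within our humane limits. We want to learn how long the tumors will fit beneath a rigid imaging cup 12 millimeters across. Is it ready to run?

Differences between operators are the usual complaint about calipers, but only one person will be measuring.

What catches my eye is an outside measurement of something whose contents may change. Reading that as the amount of one ingredient overstates it when others fill the space. This diet and drug can deplete cancer cells without shrinkage, apparently because fluid, necrosis and possibly stroma remain. An efficacy claim would therefore need whole-section scoring of non-necrotic, pan-keratin-positive cells.

But that error requires converting size into living cancer, and we're asking only whether a lump fits a cup. A millimeter of fluid takes up as much room as a millimeter of cells. I'll approve the plan as written and use the caliper readings directly.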